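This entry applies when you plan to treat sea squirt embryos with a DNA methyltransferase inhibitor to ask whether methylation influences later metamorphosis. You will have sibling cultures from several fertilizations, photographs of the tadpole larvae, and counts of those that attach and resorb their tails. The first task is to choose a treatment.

1. Compare several compounds and doses with solvent controls, including GSK-3484862 and zebularine, because results from other species may not transfer.
2. Measure global methylation in replicate cultures by shallow enzymatic methyl sequencing. Deformity cannot substitute, since cytidine analogs harm early *Owenia* and *Nematostella* with little demethylation.
3. Score development and survival, because loss accompanied by injury is confounded and needs a second method.
4. Change any treatment that gives no loss, since it cannot test your question. Proceed when normal larvae show a loss, sizing the experiment for the amount measured.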